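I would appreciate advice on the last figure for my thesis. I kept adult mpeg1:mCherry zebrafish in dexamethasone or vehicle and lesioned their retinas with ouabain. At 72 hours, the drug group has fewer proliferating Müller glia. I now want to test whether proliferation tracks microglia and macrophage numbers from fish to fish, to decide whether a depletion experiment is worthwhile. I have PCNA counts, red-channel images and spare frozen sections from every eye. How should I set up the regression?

What stands out is that your predictor would come from mCherry at 72 hours after ouabain. At that stage many apparent macrophages are reporter-negative, although essentially all leukocytes in unlesioned retina are positive. Expression may lag in recruited cells or fall with activation. If dexamethasone affects either process, red counts would mix cell number with reporter expression, and your slope could mislead you. Rebuild the predictor first.

1. Take three or four non-adjacent 5 µm sections per fish, and save their neighbours.
2. Block for 30 minutes in 20% goat serum. Apply titrated rabbit anti-zebrafish L-plastin overnight, a far-red secondary for an hour, and DAPI.
3. Outline the inner retina between the bases of the outer nuclear and ganglion cell layers. Where the latter is gone, use the edge of dense DAPI staining.
4. Count every intact nucleus within L-plastin-positive cytoplasm, whether or not the cell is red. This is the step that matters most. Ignore ingested pyknotic nuclei.
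5. Calculate 100 × count / length in µm along the outer nuclear layer's base, and put your PCNA counts on that scale too. Area would be affected by swelling.
6. In both treatment groups, stain neighbours for Mpx and with H&E. You want few Mpx-positive cells, few banded or segmented nuclei, and mostly irregular cells with vacuoles and debris. Failing that, subtract neutrophil density or label the predictor total leukocytes.
7. Work out 1 − (double-positive cells / L-plastin-positive cells) in each group. The reporter gap is documented in only one lesion model, and this will show whether your drug alters it.
8. Regress proliferation on the new density, with one point per fish and treatment as a covariate.

An association would support trying depletion, though it would not establish cause, since dexamethasone may also act directly on Müller glia.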